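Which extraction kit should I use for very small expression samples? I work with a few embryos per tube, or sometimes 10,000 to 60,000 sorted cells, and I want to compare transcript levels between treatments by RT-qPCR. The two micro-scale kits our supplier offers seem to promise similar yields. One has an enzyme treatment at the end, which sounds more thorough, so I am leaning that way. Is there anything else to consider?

PCR cannot tell cDNA from a matching stretch of genomic DNA, so any DNA in your eluate can be counted as expression. Omit reverse transcription and you see that DNA by itself. A sequence present in thousands of copies per genome will show it long after an ordinary gene has become undetectable.

Assuming your options are RNeasy Plus Micro and RNAqueous Micro, choose RNeasy. At these inputs its gDNA Eliminator column takes out almost all the DNA without an enzyme. The DNase supplied with RNAqueous tends to leave more, and even redigesting may not clear it. The reason is unknown and the evidence is slim, so verify it as follows.

1. Collect sorted cells directly in lysis buffer. Your cell limit is the buffer volume divided by the measured volume per sorted cell. Above that, use more buffer with RNeasy.

2. At your real input, do about five extractions with the kit's removal step and five without it.

3. Divide each eluate, and digest one half with a heat-labile double-strand-specific DNase such as Heat&Run.

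4. Amplify 2 ng of each RNA without reverse transcription, using both a multicopy repeat assay and a reference gene assay that works on genomic DNA. Include no-template wells.

5. Calculate the fraction remaining as 2^(Cq untreated − Cq treated), separately for each assay. A five-cycle delay would mean that about 3% is left.

6. Treat a faint repeat signal alone as trace DNA, for which more digestion is optional. If the reference gene also comes up, digest and retest. With RNAqueous, budget for that digest from the start.

7. Confirm yield and an integrity score of 8 or more by high-sensitivity capillary electrophoresis. Check mRNA too, using oligo-dT-primed cDNA: Cq(5′) − Cq(3′) for one transcript should be around one cycle or less, depending on the assay.

Redo this for new tissues or larger samples, which may saturate the column.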